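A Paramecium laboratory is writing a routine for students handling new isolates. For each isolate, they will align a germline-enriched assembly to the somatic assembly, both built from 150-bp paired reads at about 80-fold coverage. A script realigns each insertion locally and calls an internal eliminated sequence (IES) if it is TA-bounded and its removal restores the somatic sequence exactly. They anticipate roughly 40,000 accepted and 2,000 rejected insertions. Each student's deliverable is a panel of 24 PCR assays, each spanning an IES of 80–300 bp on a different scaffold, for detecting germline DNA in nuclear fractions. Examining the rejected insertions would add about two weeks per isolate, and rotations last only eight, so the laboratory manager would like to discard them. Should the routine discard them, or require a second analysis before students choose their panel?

A stricter filter gives more trustworthy IES calls but loses real elements, while a looser one recovers unusual elements along with assembly errors. Strictness becomes costly here only if it leaves too few suitable targets or selects ones that report germline DNA badly.

A shortage is implausible. Each student needs 24 loci from about 40,000. Most Paramecium IESs are shorter than 80 bp, but even on the pessimistic assumption that only 5% meet the size and primer requirements, 2,000 candidates would remain, ample for 24 different scaffolds.

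The rejected set may well contain real biology, including alternative boundaries, imprecisely eliminated DNA and IESs beside sequence variants. Losing these would matter for a complete catalogue or a study of excision. A detection panel, however, need not be representative, and precisely excised elements are the ones that give predictable germline and somatic products. Likewise, 150-bp reads assemble long repetitive insertions poorly, but paired reads at 80-fold coverage should recover plenty of unique elements of 80 to 300 bp.

The remaining concern is that an accepted IES could be partly retained in the macronucleus and so give a signal without germline DNA. Examining the rejected insertions would not reveal this, since it is a property of the accepted loci, and an occasional retained element should stand out against the other assays in a panel of 24.

A second analysis would thus consume a quarter of the rotation with no credible prospect of improving the deliverable. With high confidence, the routine should discard the rejected insertions and have students choose their panels directly from the accepted set.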